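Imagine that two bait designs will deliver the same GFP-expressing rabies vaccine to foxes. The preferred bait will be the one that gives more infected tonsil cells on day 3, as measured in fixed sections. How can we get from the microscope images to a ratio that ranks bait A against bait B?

The obvious estimate divides one green-cell density by the other. To see what that assumes, let I be the density of infected cells and p the fraction that are detectably green. The observed density is G = pI, so

G(A)/G(B) = [I(A)/I(B)] × [p(A)/p(B)].

The estimate works only if p is equal for both baits. Yet some cells in fixed fox tonsil show nucleoprotein (N) without GFP, and by eye, at least, the balance favours N by day 3. Thus p could be below one, with no assurance that it cancels.

So find candidates by N staining and record GFP separately, using common settings and thresholds from uninfected tissue. This gives densities D for double-positive cells and U for N-only cells.

Adding all of U could overcount, since it might include phagocytes or debris. If U is sizeable, use cell-type markers to find the fraction e that are intact epithelial cells with inclusions. Then D + eU estimates cells that have been infected, though its superiority to G is unproven.

Rank by G if U is small for both baits. Otherwise, rank by D + eU and report the remainder separately.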